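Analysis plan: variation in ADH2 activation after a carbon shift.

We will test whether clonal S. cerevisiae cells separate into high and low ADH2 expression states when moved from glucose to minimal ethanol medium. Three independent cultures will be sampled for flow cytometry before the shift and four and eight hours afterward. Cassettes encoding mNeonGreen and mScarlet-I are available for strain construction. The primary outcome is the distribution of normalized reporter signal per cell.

The ADH2 promoter will drive mScarlet-I, with its response verified under known derepressing conditions. Each unbudded singlet will be scored as red fluorescence height divided by forward-scatter height. We will avoid a two-color ratio because this shift strongly acidifies only part of the population. Despite similar commonly cited pKa values, mNeonGreen loses brightness in those cells and mScarlet-I largely keeps it, so equal promoter activity could appear as two states. Two peaks will be interpreted only if an identically shifted constitutive red control correlates with scatter and yields a single peak of scores.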